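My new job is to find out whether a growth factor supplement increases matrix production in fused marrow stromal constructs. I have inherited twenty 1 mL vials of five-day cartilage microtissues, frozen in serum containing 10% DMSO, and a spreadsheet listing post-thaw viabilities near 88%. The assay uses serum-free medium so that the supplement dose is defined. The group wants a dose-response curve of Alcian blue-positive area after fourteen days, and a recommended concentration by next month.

My curve will only mean something if the joints start out alive. Dropping these microtissues straight into assay medium could kill their outer cells and leave lasting seams with little glycosaminoglycan. I might then choose a dose from constructs limited by thaw injury. The spreadsheet cannot reassure me, since a 500 µm sphere with its outer 10 µm dead is still 88% viable.

I will therefore separate DMSO removal from protein removal. Each vial, thawed at 37 °C, gets a 10 mL wash in DMSO-free medium with 90% serum. Two five-minute soaks follow, at 50% and then 10% serum, all warm. A serum-free wash and resuspension come before dosing, and fusion will be at 2% oxygen.

The oncotic shock explanation is unproven and the supporting data are few, so I want a pilot against directly diluted and never-frozen microtissues matched for donor, age and oxygen. I will look for dead rims by confocal live/dead imaging, with an ethanol-killed control, and for pale interfaces at day fourteen. Stromal constructs may stay slightly paler than fresh ones even after careful washing.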